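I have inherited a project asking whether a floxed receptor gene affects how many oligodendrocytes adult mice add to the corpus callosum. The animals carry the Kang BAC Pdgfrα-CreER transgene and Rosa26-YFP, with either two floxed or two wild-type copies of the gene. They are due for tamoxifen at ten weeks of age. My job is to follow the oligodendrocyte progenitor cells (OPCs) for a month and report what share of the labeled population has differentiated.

Before booking injections, I should think about whether this driver suits this reporter. The trouble I know of arises when Kang is combined with Tau-mGFP. GFP can then appear throughout the CNS, obscuring single cells, and cutting the number of doses is unlikely to help. That would be a reason to trace with the weaker Rivers line.

These animals carry Rosa26-YFP, however, and Kang is specific with that reporter. My question requires counts of cell bodies, which YFP will give me. I will use the colony as it stands and benefit from recombination in roughly nine out of ten OPCs.

First, I will confirm the genotypes and give both groups the same standard tamoxifen course, keeping the ordinary vehicle and Cre-negative controls.

Second, I will collect brains at day 7 for a baseline and at day 30 for the outcome. Matched callosal sections will be stained for YFP, PDGFRα and CC1.

Third, I will count the fraction of PDGFRα-positive cells expressing YFP at baseline. It should be high and similar in both groups, so that I am following comparable populations.

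Fourth, I will measure loss of the receptor separately, since switching on a reporter does not prove that both copies of another gene were excised.

Fifth, with the slides coded, I will divide the number of YFP-positive, CC1-positive, PDGFRα-negative cells by the total number of YFP-positive cells. Each mouse will contribute one value to the genotype comparison. I will also record OPC and new oligodendrocyte densities, because a loss of progenitors could shift that proportion.

No new breeding is needed, and the injections can go ahead on schedule.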